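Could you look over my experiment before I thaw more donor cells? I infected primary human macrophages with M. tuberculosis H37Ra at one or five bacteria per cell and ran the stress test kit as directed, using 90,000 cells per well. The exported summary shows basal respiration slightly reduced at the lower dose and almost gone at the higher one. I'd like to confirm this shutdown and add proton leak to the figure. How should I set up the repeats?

Change the layout before repeating, because some of that shutdown may come from the subtraction. Heavily infected cells can consume extra oxygen once FCCP is followed by rotenone/antimycin A. The software treats this as background present all along, so basal respiration and leak shrink, and both go negative if the trace ends above its start.

1. Assign at least twelve wells to each dose and to uninfected controls, and wash off extracellular bacteria.
2. Load port B with FCCP for half and vehicle for the rest. This is the essential change. Keep oligomycin in A and rotenone/antimycin A in C.
3. Normalize, and confirm that the halves track together before port B.
4. Within each condition, average the vehicle wells' lowest readings after port C.
5. Subtract that figure from the last reading before port A for basal respiration, and from the lowest oligomycin reading for leak. Leak should sit between zero and basal.

A real decrease may well remain. This correction hasn't been widely validated, so compare how the two halves finish for each donor. Your first plate lacks the wells needed to correct it.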